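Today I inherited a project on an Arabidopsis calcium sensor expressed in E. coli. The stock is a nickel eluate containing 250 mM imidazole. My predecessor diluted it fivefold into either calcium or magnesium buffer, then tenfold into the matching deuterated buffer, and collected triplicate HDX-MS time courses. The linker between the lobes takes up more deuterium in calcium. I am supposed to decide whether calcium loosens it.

Working through the dilutions, I get 50 mM imidazole during equilibration and 5 mM during labeling. Subtracting one condition from the other removes its effect only if the calcium and magnesium forms are equally sensitive. Tight triplicates cannot tell me that.

Imidazole can increase exchange in just one ionic state, as it does for serotonin transporter in potassium but not appreciably in sodium. That is thin evidence for a soluble plant protein, so I need my own check.

I will gel-filter the sensor into each buffer and verify that it still binds its target peptide. Half of each pool gets imidazole back, at 50 mM and then 5 mM, with pH matched. At every peptide and time, I will take calcium uptake minus magnesium uptake, then subtract the clean pair's difference from the supplemented pair's. This bias has standard error √Σ(s²/n) across the four independent conditions, where s is the standard deviation of n replicates.

Calcium gets credit only for the linker increase remaining in the clean pair.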